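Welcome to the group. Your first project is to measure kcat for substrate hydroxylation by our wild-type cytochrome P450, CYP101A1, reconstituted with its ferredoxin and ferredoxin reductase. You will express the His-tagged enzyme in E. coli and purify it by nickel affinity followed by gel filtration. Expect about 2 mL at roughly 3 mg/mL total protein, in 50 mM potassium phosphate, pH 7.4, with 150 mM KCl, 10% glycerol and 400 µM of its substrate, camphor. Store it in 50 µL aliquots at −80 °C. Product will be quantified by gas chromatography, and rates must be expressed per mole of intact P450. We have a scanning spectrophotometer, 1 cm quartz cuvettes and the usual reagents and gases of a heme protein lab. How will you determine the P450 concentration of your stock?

We need to count enzyme with an intact heme thiolate site. Total protein includes apoprotein and contaminants, while a heme assay includes inactive P420. The reduced carbon monoxide difference spectrum distinguishes these, so let's see whether anything in our preparation would mislead it.

Camphor protects the enzyme, but it also sits beside the iron and slows CO binding. Could it hide some P450? With CO near saturation, roughly 1 mM, binding still goes essentially to completion well within our measurement time. Camphor also makes the heme easier to reduce, and potassium favours camphor binding, so we should keep both. Their effect on spin state would matter if we used the ferric peak at 417 nm, but here we measure ferrous enzyme. Imidazole could compete for the iron, but gel filtration removes it, and 10% glycerol is stabilising.

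Too little dithionite leaves enzyme unreduced, while a large excess can acidify the sample and damage it. A few grains in 50 mM phosphate lie comfortably between those extremes, and reduction needs neither redox partner.

Dilution trades signal against sample use and linearity. Taking a mass of about 47 kDa, 3 mg/mL means at most about 64 µM. One aliquot diluted to 1 mL gives up to 3.2 µM and an absorbance difference near 0.29, which would be easy to read even if only half were intact. Using a thawed aliquot also accounts for any freezing damage in the enzyme we will assay.

I am very confident that the standard method suits this stock. We will dilute 50 µL to 1 mL in storage buffer in a semi-micro cuvette, reduce with dithionite and record a baseline from 400 to 500 nm. We then bubble gently with CO in the hood and scan until the peak near 446 nm stops growing, with any P420 appearing near 420 nm. Dividing the peak absorbance minus that at 490 nm by the standard 91 per mM per cm, then multiplying by 20, gives our intact P450 concentration in mM.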